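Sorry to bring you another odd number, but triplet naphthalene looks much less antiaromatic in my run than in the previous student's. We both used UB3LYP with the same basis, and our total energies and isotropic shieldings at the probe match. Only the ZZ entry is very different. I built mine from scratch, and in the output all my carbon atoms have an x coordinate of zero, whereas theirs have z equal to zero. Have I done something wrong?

Your calculation is almost certainly fine, and you just need to read the XX entry instead of ZZ. The "zz" in NICS(1)zz means the component perpendicular to the ring. The previous student's molecule lies in the xy plane, so that direction is z, but yours lies in the yz plane, so it is x. Your ZZ entry is an in-plane component, which misses most of the ring current effect.

The matching energies and isotropic shieldings support this, because neither depends on orientation, whereas the individual tensor components do. To confirm it, compare your XX shielding at the ghost atom with their ZZ. They should agree closely, and reversing the sign gives your NICS(1)zz, which should be strongly positive for triplet naphthalene. There is no need to rerun anything.

Gaussian often rotates a molecule into its own standard orientation, so this can happen however you build it. For future jobs, put the optimized ring in the xy plane, place the probe 1 Å along z from the ring center, and add NoSymm to the NMR job. For tilted or nonplanar molecules, project the shielding tensor onto the ring normal, which Multiwfn can do for you. If you extract values with a script, have it check the ring orientation too, since a wrong component can look quite believable.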